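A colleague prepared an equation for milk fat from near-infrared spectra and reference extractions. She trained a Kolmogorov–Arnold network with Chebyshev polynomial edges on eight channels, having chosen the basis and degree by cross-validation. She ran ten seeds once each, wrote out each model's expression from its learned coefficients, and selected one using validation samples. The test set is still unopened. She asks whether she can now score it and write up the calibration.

She can go ahead. One run per seed would be inadequate if she had trained B-spline edges and then used pykan's symbolic conversion. That step chooses a replacement function for every edge and fits new constants, and it can give very different equations from apparently identical networks. It calls for repeated conversions within seeds, each scored against its network.

Her edges are Chebyshev polynomials. The trained network is already a formula, and writing it out involves no function selection or further fitting. There is no conversion to repeat, so the ordinary finishing steps apply.

1. She should confirm that the script sets the seed before initialising the weights, and record the software versions, basis and degree.

2. She should state the training ranges used to scale each channel to [−1, 1]. The scaled value is 2(x − minimum)/(maximum − minimum) − 1. New readings outside those ranges should be clipped and flagged.

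3. She should save the complete selected expression, including any transformations between layers, and evaluate the printed version on the validation spectra. This is ordinary proofreading. It should match the network almost exactly, and a discrepancy would point to rounded coefficients, omitted scaling or a copying error.

4. With her choice fixed, she should evaluate that equation once on the test samples and calculate R² and prediction error in units of milk fat. She should not switch seeds after seeing the answer, because that would make the test score optimistic.

5. She should report the coefficients, term count, seed and test performance, together with the median and range of validation scores over the ten seeds. That spread describes how much training depends on the seed.

The expression may be long enough to belong in a supplement or spreadsheet, but this does not affect its validity. Her ten runs are a suitable basis for the write-up.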